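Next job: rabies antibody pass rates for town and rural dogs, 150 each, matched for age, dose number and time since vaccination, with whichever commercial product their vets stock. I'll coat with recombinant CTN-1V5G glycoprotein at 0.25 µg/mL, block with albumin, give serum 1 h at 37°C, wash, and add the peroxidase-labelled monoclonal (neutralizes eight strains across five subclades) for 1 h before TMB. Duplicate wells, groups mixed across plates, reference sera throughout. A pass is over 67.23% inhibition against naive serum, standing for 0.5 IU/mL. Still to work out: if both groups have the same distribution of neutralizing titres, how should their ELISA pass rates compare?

Picture one dog antibody arriving in the well. It was raised against whichever vaccine strain the vet stocked, and it now has an hour at 37°C to bind CTN-1V5G glycoprotein. It must survive a wash and stay put for another hour while the labelled monoclonal looks for a site. We only count it if it is still in the way.

Our first worry is that town and rural vets may stock different products, and that one strain's antibodies might block poorly. For that to shift pass rates, the products would have to be unevenly distributed and also give substantially different blocking at the same neutralizing titre. But rabies vaccine strains have closely related glycoproteins and raise broadly cross-reactive responses. The monoclonal neutralizes eight strains across five subclades, which points to a conserved site. Our dog antibody also needn't recognize exactly that epitope, because an IgG bound nearby can obstruct it. With a whole polyclonal mixture binding, a strain difference at a residue or two is unlikely to remove much blocking. A small product effect remains possible, mainly for dogs close to the cutoff, so we can note the product used, but we have no reason to expect a large one.

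Now consider the wash and the second hour. A weakly bound antibody may let go, allowing the monoclonal in and making us underestimate the serum. That would matter if one group had much less mature antibody. However, we have matched age, dose number and time since vaccination, which are the main influences on that, and mixing groups across plates gives both the same handling.

So we should expect about the same ELISA pass rate in town and rural dogs at the 67.23% cutoff. Some sera near 0.5 IU/mL will be misclassified, but similarly in both groups. With 150 dogs each, a gap of roughly five percentage points could easily arise from sampling alone.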